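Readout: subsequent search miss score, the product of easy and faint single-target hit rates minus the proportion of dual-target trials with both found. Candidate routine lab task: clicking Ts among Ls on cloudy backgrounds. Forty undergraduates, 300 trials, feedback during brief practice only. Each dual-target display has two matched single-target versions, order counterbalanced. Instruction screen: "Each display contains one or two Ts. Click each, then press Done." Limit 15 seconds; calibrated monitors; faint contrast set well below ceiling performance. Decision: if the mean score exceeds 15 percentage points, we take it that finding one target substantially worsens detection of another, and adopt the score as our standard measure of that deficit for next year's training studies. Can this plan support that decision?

Your score measures how far finding both targets falls below what the single-target rates predict, so anything that raises those rates selectively will also raise the score. Matched displays and counterbalancing deal with location and order, and your faint contrast avoids a ceiling. Shared fluctuations in attention would tend to make the two hits coincide, shrinking the score rather than inflating it.

The instruction matters more, because it guarantees a target. Someone who has found nothing on a faint-only display knows a T remains and has reason to use all 15 seconds, then click the best candidate. Someone who has found the easy T has only about even odds of another, falling as the search comes up empty, and can reasonably press Done. Your baseline therefore comes from searching for something certain to exist, while the second target is optional. Withholding feedback doesn't help, since the instruction itself supplies the guarantee.

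Could that reach 15 points? Suppose easy targets are found 95% of the time, and faint ones 75% with persistent search but 55% with ordinary stopping. The predicted rate for both is about 71% and the observed rate about 52%. That gives 19 points with no loss of ability to see the second target. These figures are illustrative, but they show that sensible stopping induced by your task could pass your threshold. Training could then improve the score merely by changing people's expectations.

So the plan cannot support that decision as it stands. Add target-absent displays and change the instruction to "zero, one or two Ts", using 75 trials each of absent, easy-only, faint-only and dual displays. The faint target is then equally likely whether or not the easy one is present. Apply your 15-point criterion to that version before adopting the score.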